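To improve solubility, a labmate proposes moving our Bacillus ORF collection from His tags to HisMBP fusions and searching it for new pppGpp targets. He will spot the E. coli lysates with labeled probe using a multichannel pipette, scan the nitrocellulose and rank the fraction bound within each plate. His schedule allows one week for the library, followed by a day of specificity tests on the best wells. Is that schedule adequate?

The schedule needs room for a second trip through the library. Changing the tag does not remove the risk that a true target finishes just outside the hit list without competitor, although it would be one of the best wells with GTP added. His final day of tests would never include it.

The improvement is known with both His and HisMBP fusions, though only for the Bacillus anthracis regulator PurR. Suppression of background binding is a plausible explanation that has yet to be separated from run-to-run differences, and I would not promise him any number of extra targets.

He should split each lysate between two reactions containing about 0.2 nM ³²P-pppGpp, and supplement one with 100 µM unlabeled GTP. Each membrane gets its own mean and standard deviation, and any well more than 2.5 deviations above that mean goes forward, whichever reaction it came from. He should keep the plain pass because GTP removes many hits, potentially including real GTPase targets.

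My recommendation is to book a second week, then confirm the combined candidates by titrating purified protein.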